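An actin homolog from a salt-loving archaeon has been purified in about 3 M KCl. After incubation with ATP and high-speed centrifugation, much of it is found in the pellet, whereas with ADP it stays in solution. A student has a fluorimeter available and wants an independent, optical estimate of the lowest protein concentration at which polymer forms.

**Would unchanged right-angle scattering after ATP addition rule out assembly?**

No. Such a protein can sediment yet scatter undetectably without a crowding agent.

**What should the student do about it?**

Test with and without about 17.6% PEG 8000, a starting point drawn from only one protein. If PEG is needed, include it throughout an ATP-containing dilution series and read three-hour endpoints. Subtract PEG blanks and locate where intensity starts rising with concentration.

**How is that threshold checked?**

Compare it with pelleting done without PEG. The two can agree closely, but crowding may shift the threshold.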